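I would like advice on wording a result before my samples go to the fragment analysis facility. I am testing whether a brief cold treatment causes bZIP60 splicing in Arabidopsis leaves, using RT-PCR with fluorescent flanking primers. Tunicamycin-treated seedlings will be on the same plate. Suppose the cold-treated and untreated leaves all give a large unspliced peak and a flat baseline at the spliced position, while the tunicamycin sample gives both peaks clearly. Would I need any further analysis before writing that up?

No, you could report those traces as they stand. Extra work is called for when there is a faint peak at the spliced position. This assay can produce one without splicing, even from genomic DNA, so a small signal has to be judged against genomic DNA replicates before anyone calls it real.

In the outcome you describe, the leaves have no peak there at all. Background adds signal, so it could not have created your negative result, and there is nothing to subtract. What you need to know is that the assay was able to show spliced product, and the tunicamycin sample establishes that. The large unspliced peaks also show that the leaf cDNA amplified.

Use the tunicamycin trace to locate the spliced position, inspect that position in each leaf trace, and display them together in the figure. You do not need a correction, a standard curve or another run. Write that spliced bZIP60 was not detected in cold-treated or untreated leaves under these conditions, and that it was readily detected in the positive control.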